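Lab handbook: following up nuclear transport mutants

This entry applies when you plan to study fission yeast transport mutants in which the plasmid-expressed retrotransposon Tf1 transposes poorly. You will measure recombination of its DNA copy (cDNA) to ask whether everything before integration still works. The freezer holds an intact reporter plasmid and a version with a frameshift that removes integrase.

1. Add an integrase active-site mutant with the identical reporter. In this system, stable but inactive integrase supports about two-thirds of normal recombination and the frameshift about half. A host can therefore equal the frameshift while doing worse than a pure catalytic block.
2. Verify background transposition for both mutant plasmids and normal integrase abundance for the active-site version. Leaky or unstable integrase would distort the reference.
3. Induce all three plasmids in the normal host, alongside your candidates, for four days in liquid. Use at least three independent isolates each to estimate scatter.
4. Divide recombinants by viable cells, correcting for dilution. Printed patches miss twofold losses.
5. Adopt the active-site baseline if it is reproducibly higher. If the controls agree, the frameshift will do. Set the cutoff from your scatter.
6. Measure cDNA in strains below the cutoff, because a low score alone does not prove an earlier defect.
7. Immunoblot integrase and the structural protein Gag in every candidate, because poor expressers can pass. Advance passing strains in which neither is down twofold or more.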